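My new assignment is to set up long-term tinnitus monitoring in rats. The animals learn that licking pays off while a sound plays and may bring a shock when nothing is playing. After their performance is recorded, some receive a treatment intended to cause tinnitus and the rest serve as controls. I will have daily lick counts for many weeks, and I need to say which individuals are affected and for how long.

What could make a rat lick more in silence? It might hear something, or it might have discovered that licking is now safe. If I end the shocks at induction, which seems the cleanest way to avoid training away the symptom, I create that second explanation in every animal. Controls would cross the baseline limit as well.

The consequences therefore have to be identical before and after, and gentle enough for tinnitus-driven licking to persist. I will settle on a just-effective, one-second shock, withheld for the first two silent seconds and applied to half of silent licks at most. The maximum will be ten per session and two per preceding band. Every rat keeps those settings to the end.

Four stable baseline sessions will give me an upper limit for licks per silent trial in each band. Consistently exceeding it over weeks five to seven counts as lasting, provided controls stay put.

Support for this is limited, so I will check that negative rats can still respond. Silent licking should rise three hours after salicylate (350 mg/kg intraperitoneally), but not saline, and settle within five days.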